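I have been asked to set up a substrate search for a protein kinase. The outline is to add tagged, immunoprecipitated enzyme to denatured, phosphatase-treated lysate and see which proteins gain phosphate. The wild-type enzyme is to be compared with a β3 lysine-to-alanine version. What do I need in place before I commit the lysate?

Every hit will be a difference from the mutant, so I need to know how much activity that mutant has. I cannot read this off the substitution. A divergent DYRK from Trypanosoma brucei keeps something like half its activity on a generic substrate without that lysine. Nor can I use a cell phenotype, since that mutant dominantly imitates a knockout while several nearly dead ones do not.

My kinase may behave conventionally, and three samples will tell me: wild type, mutant and mock purification. I will balance enzyme by blot and measure in the linear range, with ATP set as for the search. A mutant near mock, with wild type far above, ends the matter. A clearly active one means a fresh preparation, tested with catalytic-aspartate and activation-loop mutants, followed by cleaner purification if they all remain active.

An activation-loop mutant works as a low-activity lysate control for the trypanosome enzyme, though it has not been shown to uncover more substrates. I will run the three samples first and hold the lysate until I have a well-expressed mutant near background.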